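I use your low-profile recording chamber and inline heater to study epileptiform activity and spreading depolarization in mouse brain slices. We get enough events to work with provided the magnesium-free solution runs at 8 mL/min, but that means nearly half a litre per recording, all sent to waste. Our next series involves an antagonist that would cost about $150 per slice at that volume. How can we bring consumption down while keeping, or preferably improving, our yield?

Recirculate the solution and keep the flow at 8 mL/min. A 50 mL loop would bring the antagonist cost down to about $15 per slice.

Return the outflow to a covered, continuously carbogenated reservoir, using a second pump channel with wider tubing so that removal outpaces inflow. Bubble with humidified gas to limit evaporation, and stand the reservoir in a warm bath to reduce outgassing in the heater. Send the first 10 to 15 minutes of magnesium-free solution to waste so that washed-out magnesium stays out of the loop. Then record your baseline while recirculating and add concentrated antagonist, counting tubing and chamber in the total volume.

Use fresh solution for each slice, and mostly PTFE tubing if the drug is lipophilic. Try a few vehicle runs first to check that event rate, pH and osmolality hold steady.

To improve yield, raise the slice on mesh so that solution reaches both faces, or use a dual-superfusion chamber if yours is too shallow. In mouse hippocampus, this can take spontaneous spreading depolarization from a minority of slices to most, probably through better oxygenation. It may also let you reduce the flow to 5 to 7 mL/min. Aim for 32 to 34°C at the slice, with 400 µm horizontal sections retaining entorhinal cortex, and try 5 mM potassium if you use less.

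If activity drifts with recirculation, use single-pass perfusion with a 20 minute drug application, costing about $50, or an interface chamber at 1 to 2 mL/min, allowing longer for equilibration.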